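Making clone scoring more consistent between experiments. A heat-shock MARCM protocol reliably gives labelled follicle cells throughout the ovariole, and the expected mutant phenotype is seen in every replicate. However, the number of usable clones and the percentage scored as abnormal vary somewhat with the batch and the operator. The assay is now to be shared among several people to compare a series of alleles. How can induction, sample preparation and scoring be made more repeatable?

I would standardise scoring first, since borderline calls often explain operator differences, and then fix clone age, which affects both clone size and residual protein.

1. Collect females within a two-day age window from uncrowded crosses at 25 °C. Provide males and fresh yeast paste daily for the two days before dissection.
2. Use one heat-shock schedule, such as one hour in a 37 °C water bath, with identical vials submerged to the plug. Dissect at a fixed interval, keeping whichever works now.
3. Dissect for no more than 15 minutes, fix for 15 minutes in fresh 4% formaldehyde, and share antibody mixes and imaging settings. Pipette only after fixation, since damage can mimic a phenotype.
4. Define usable clones by stage, position and minimum size, and score every one that qualifies. With actin-Gal4, score before stage 6, because GFP may later escape Gal80 repression in non-mutant cells and lower the percentage abnormal. If you need later stages, check for leak in flies lacking FLP or mark clones independently of Gal4. Define abnormal with a sheet of example images, including borderline cases.
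5. Have everyone score the same 30 to 50 coded images, aiming for about 90% agreement. Then score blind, with a fifth scored twice.
6. Include a wild-type FRT control and a reference allele in every batch. Aim for three independent batches per allele, each with around ten females, and treat batches as replicates.

Spread every allele across operators, because giving each person their own makes operator effects look like allele differences. If agreement stays poor, have two people score everything.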